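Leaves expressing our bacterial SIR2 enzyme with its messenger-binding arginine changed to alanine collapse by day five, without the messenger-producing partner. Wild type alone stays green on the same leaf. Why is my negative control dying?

My best bet is that you've made an autoactive enzyme. Messenger-binding pockets can also hold the resting state together, so removing the arginine may release the SIR2 domain and drain NAD+ without any messenger. Less likely, the mutant accumulates more protein, making basal activity toxic, or the Agrobacterium stock carries the wrong or a mixed plasmid.

The quickest decisive test is to add a substitution at the conserved catalytic asparagine or histidine to your arginine mutant. Sequence the plasmids, then infiltrate both mutants, wild type and empty vector from fresh colonies at matched OD. Sample for NAD+ and a western at about 24 and 48 hours, before collapse.

- If NAD+ falls below wild type early at similar protein levels, and the double mutant accumulates but stays green, it's autoactive in leaves, and you need a different control. It could also be responding to a plant metabolite, which you can check using purified protein with and without leaf extract.
- If the mutant is much more abundant, lower the OD or use a weaker promoter and compare at matched levels.
- If the double mutant also kills, suspect protein toxicity or immune recognition, and try lower expression or yeast.
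- If the fresh clone is harmless, replace the old stock.

Meanwhile, use catalytically dead SIR2 plus producer, and wild type plus inactive producer, as negatives, and keep this mutant as a potential positive control. Other pocket substitutions may be autoactive too, so screen them by NAD+, since partly depleted leaves can stay green. Accept one only if it depletes no more than wild type alone and the producer adds nothing.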